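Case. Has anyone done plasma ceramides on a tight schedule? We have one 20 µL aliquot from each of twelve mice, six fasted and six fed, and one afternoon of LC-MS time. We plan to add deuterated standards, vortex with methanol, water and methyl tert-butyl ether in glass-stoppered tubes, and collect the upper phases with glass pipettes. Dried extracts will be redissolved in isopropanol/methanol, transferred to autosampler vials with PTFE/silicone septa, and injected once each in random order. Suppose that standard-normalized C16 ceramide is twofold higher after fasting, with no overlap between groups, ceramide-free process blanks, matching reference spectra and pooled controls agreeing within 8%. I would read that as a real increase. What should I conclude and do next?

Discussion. The question is whether anything other than fasting could produce a twofold difference that follows group membership. Contamination is the first candidate, since ether can extract material from stoppers and septa, and skin carries ceramides. However, the extraction uses glass, the septa are PTFE-faced, and the process blanks contain no ceramide. Sporadic contamination would also have no reason to select the six fasted samples.

Matrix effects deserve more thought because feeding really does change plasma. Extra triglyceride in fed animals could alter recovery or suppress ionization, making fasted samples look higher. But the deuterated standards go in before extraction, so they share losses from incomplete phase collection or redissolution. A deuterated ceramide also behaves much like the analyte in the source, while triglycerides elute considerably later on ordinary reversed-phase methods. A small residual bias is possible, but a twofold one is implausible. Lipemia displaces far too little plasma volume to explain it either.

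A misidentified peak is unlikely given the matching reference spectra. Sphingomyelin or hexosylceramide can fragment in the source and mimic ceramide, but these normally separate from it chromatographically, and nothing reported suggests coelution. Water loss during fasting could concentrate plasma somewhat, though nowhere near enough to double a solute.

That leaves drift and chance. Random injection order protects against drift tracking the groups, and pooled controls agreeing within 8% put analytical variation far below the effect. Repeat injections would therefore add little, since the mouse is the unit of replication. Complete separation of six animals from six has a two-sided probability of about 0.002 under no difference, which is strong evidence for the named analyte. An increase is also physiologically reasonable, because fasting mobilizes fatty acids that can feed ceramide synthesis, although these measurements do not establish that mechanism.

The supposed result would support, with high confidence, a real increase of about twofold in plasma C16 ceramide under this fasting protocol. The afternoon's run should proceed as planned, followed by reporting the twelve individual values and the fold change with its confidence interval.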